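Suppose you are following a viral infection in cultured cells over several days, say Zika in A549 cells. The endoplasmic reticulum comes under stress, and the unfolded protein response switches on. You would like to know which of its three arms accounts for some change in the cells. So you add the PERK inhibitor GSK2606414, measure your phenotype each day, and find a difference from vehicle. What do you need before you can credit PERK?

Blot phosphorylated and total IRE1α next to PERK on every day that you measure the phenotype. People tend to assume that a neighboring arm will hold steady or compensate, but it can go down. With this virus and cell line, the drug looks selective at 24 hours, then partly suppresses IRE1α phosphorylation at 48 and 72. Check only on day one and you will never see it.

Build your samples around that comparison. You need mock and infected cells, each with and without drug, and a tunicamycin control treated both ways. Include a loading control, add phosphorylated and total eIF2α, and look at ATF6 cleavage if you want to call that arm untouched.

Now put numbers on it. Divide phosphorylated signal by total protein and call that R. Percent inhibition is 100 × (1 − R with drug / R with vehicle), worked out daily. Use at least three independent experiments and a paired test on the log ratios. Look at the totals too, since a shrinking denominator pushes R up.

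Could you just read downstream markers? Only while your infected vehicle cells display them. ATF4, CHOP and spliced XBP1 come and go while the sensors stay phosphorylated. Phospho-eIF2α misleads the other way, lingering despite inhibition, probably through other kinases. Judge PERK by the disappearance of its own slow band.

If IRE1α moves, titrate at that time and read both sensors. Be ready for the two effects to track together. In that case, say that both were affected, and test your claim with PERK depletion or an unrelated inhibitor.

Finally, draw conclusions day by day, trusting most those days with PERK off and IRE1α unchanged. Even a null phenotype may conceal cooperation with another arm, such as ATF6.

The evidence here is confined to one cell line and one strain. It settles neither the mechanism nor whether IRE1α's nuclease activity falls, so measure direction and timing yourself.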